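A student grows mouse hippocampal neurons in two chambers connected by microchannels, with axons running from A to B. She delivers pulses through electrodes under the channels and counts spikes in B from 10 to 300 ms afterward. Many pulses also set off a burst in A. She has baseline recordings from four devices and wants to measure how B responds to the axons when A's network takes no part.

**1. What should she add to A?**

She should add CPP and CNQX, starting at 50 µM each, to block NMDA and AMPA/kainate receptors. Spikes traveling backward into A then cannot recruit a burst, while forward conduction continues. She should keep B's medium about 2 mm higher, wait 20 minutes, and repeat the pulses, with a sham exchange as a control.

**2. Why is tetrodotoxin (TTX) a poor choice, even with flow toward A?**

TTX blocks the sodium channels that her stimulus needs, and she could lose most of B's evoked responses. The likely, though unconfirmed, reason is that it reaches the stimulated segments, because channels packed with axons may not carry the calculated flow. B's spontaneous firing can look normal throughout and give no warning.

**3. How will she know the treatment worked?**

Evoked bursts should vanish in A and persist in B. If B's responses fade, she should check for antagonist leakage. She should also inspect A for leftover spikes, since intrinsic and directly evoked firing survive synaptic blockade.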